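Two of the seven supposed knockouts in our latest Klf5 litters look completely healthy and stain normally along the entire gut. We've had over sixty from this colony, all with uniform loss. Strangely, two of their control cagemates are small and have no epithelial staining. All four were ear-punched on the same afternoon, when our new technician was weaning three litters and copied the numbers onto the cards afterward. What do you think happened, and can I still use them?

Almost certainly the four identities were swapped when the cards were written up. Failed deletion could explain two healthy knockouts, but not two controls that also lost staining.

Re-genotype all four for Cre and the floxed allele using fresh tissue, or curls from the stained blocks if they've been culled. Don't use the original punches, which may share the labeling error. Check the rest of those three litters too.

If the genotypes match the staining, you can use them in their corrected groups, with the change documented. If not, test gut DNA for the recombined allele, and exclude any mouse whose identity remains uncertain. Don't reassign on phenotype alone, as that biases the comparison.

In future, have each number recorded as the mouse is punched, one litter at a time.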